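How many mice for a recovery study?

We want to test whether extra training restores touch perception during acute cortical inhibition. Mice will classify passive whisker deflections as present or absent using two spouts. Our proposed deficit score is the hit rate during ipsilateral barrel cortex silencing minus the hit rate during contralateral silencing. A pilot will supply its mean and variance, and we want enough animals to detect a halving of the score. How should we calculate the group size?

The detail that matters is that your reference condition also silences cortex. Ipsilateral silencing makes mice report "present" more often, even on empty trials, and contralateral silencing makes them report it less often. Your score sums both shifts. You could end up powering for an inflated effect, and a shrinking score could reflect changing bias with no recovery of perception. Results are not uniform across labs, so use the pilot to check.

1. Give each hemisphere its own sessions, with illumination on 50% of trials, interleaved. Include zero and near-threshold amplitudes, and compare lit with unlit trials.

2. Confirm suppression electrophysiologically, including at large amplitudes, where activity can survive. Add a control with the light visible but shielded from the brain.

3. Examine ipsilateral "present" reports and false alarms. Only unchanged rates with narrow confidence intervals justify using that side as a reference. A nonsignificant result from a noisy pilot does not.

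4. If they shift, add bilateral silencing and see whether the bias largely cancels. Map both targets and match their illumination. With halorhodopsin, two fibres over thinned skull at 30 mW each, on throughout the trial, work.

5. Train a separate group with the spout meanings exchanged, to separate a favoured answer from a favoured movement.

6. Plot raw curves and false alarms, and compute d′ = z(hit rate) − z(false-alarm rate). Contralateral silencing does reduce d′ near threshold, so there is a sensitivity change to follow. Do not substitute the bilateral loss as a pure sensory score, since it is weakly supported and unvalidated for that purpose.

7. For two independent groups, 80% power and two-sided 5% significance, you need roughly 16σ²/Δ² mice per group. Here σ is the between-mouse standard deviation of your outcome and Δ is the difference you want to detect.

Base that calculation on the near-threshold drop in d′ from unlit to contralaterally silenced trials, and report changes in false alarms alongside it.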